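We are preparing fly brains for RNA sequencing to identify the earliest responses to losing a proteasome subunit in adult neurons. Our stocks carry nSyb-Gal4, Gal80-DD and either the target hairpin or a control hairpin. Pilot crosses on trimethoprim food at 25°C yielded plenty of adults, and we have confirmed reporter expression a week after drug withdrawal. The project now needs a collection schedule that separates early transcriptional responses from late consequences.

Change the rearing before choosing time points. At 25°C, trimethoprim-stabilized Gal80-DD represses this driver incompletely, so apparent early responses could reflect developmental injury.

1. **Raise both genotypes at 18°C on 1 mM trimethoprim (0.29 g/L) through pupation.** Drug and cold together suppress leak much better than either alone. Budget three weeks.
2. Shift adults to plain food at 25°C upon eclosion, which releases repression.
3. Require control-level climbing on day 1, using at least five cohorts of 10–15 males per genotype. Healthy adult yields can conceal impairment.
4. Stain for ubiquitinated aggregates in larvae from both temperatures, with and without drug, and in day-1 and older brains. Reporters and whole-head qPCR can overlook damaging leak, and evidence across different lines is sparse.
5. Stain the reporter on days 1 and 7 to establish that induction still works.
6. Once these checks pass, collect brains on, for example, days 1, 3, 7 and 14. Include age-matched controls, because warming and drug withdrawal can themselves alter transcription. Flag day-1 differences as possibly developmental, since some leak may persist.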